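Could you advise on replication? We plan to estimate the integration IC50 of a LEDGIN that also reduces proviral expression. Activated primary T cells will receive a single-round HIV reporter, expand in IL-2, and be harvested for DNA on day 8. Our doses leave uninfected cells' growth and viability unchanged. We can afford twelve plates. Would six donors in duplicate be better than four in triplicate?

Drug toxicity is the usual concern, but your doses leave uninfected cells unharmed. I am more concerned about the days of growth before you measure. When some cells pay a price that others avoid, expansion changes their proportions. Yeast surviving on a split essential gene can regain the intact protein overnight, probably because the few cells that reassemble it multiply faster.

In your cultures, the price seems to be viral expression, and the drug waives it by silencing proviruses. Vehicle wells will lose copies that treated wells keep. Your IC50 would come out too high, or be impossible to fit, and replication would only make that error more precise.

So spend plates on a second harvest first. Primary T cells expressing even a single-round reporter appear to be outgrown, and waiting for unintegrated DNA to go can flatten or invert the response. Use six donors with two plates each, seeded from the same infections. Harvest one around day 3 and the other around day 7, and run nested Alu-LTR qPCR on both, normalized to a single-copy gene. Fit the IC50 to day 3. Then calculate each donor's day 7 to day 3 ratio, looking for the rise with dose that would signal selection.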